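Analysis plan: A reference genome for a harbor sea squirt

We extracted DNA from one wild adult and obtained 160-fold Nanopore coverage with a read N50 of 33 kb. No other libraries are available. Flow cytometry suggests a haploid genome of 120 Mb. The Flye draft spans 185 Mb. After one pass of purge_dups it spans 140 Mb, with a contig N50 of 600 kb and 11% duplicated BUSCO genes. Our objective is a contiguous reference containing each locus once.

Rationale. The excess size and duplication suggest that divergent alleles assembled separately. They also fork the graph and break contigs, and further purging would leave those breaks. We will therefore remove the reads behind the redundant allelic contigs, or haplotigs, and assemble again.

Procedure.

1. We will build a starting draft from the longest reads, totaling about 120-fold coverage, using Flye with a 10 kb minimum overlap.
2. We will record size, contig N50, and complete and duplicated BUSCO percentages.
3. We will flag haplotigs with purge_dups, setting cutoffs from each round's coverage histogram. Filtered regions drop to about half depth, so depth alone will no longer identify haplotigs.
4. We will align the current reads with LAST and last-split to the entire assembly, haplotigs included, so that the alleles compete for reads.
5. We will discard reads assigned to haplotigs and retain all others, including unaligned reads. Split reads will be discarded if most aligned bases lie in haplotigs, a sensible but untested rule.
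6. We will assemble the retained reads from scratch and repeat from step 2 until no haplotigs are found, archiving every assembly.

Selection. We will choose the round that best combines high N50 with low duplication, even if it is not the last. Rounds that lose appreciable completeness will be excluded, judged against the draft and close relatives under identical BUSCO settings.

Validation. The unfiltered reads should map at mostly full depth, apart from any hemizygous regions or alleles too divergent to align. We will then polish the selected assembly and describe it as a mosaic of both haplotypes.

Limitations. Support for this approach is narrow, and it has not been benchmarked against purging plus long-read scaffolding. We will report any gain relative to our once-purged draft.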